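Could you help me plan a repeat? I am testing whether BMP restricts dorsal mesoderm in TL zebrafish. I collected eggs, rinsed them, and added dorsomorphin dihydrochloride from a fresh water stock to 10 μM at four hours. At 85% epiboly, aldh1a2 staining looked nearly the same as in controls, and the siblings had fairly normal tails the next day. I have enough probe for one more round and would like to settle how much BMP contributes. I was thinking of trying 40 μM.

Nearly normal patterns arise either when a tissue needs little BMP or when the treatment has barely inhibited it. Your normal tails point to the latter. You describe no step that removes the chorions, and embryos left inside them are reported to respond poorly to this salt at your dose. Stay at 10 μM and dechorionate first, since 40 μM would increase the risk of off-target effects.

1. Line your dishes with a thin layer of 1% agarose in E3, because bare embryos tear on plastic. Thaw an aliquot of 10 mM aqueous stock from −80°C.
2. Three hours after fertilization, put all embryos, including controls and spares, in 0.5 mg/mL pronase. Swirl gently and stop as soon as the first chorions give way.
3. Rinse in three changes of E3. Keep the embryos under liquid, and handle them with a wide, fire-polished glass pipette.
4. Between sphere and dome, confirm that the chorions are gone. Move about 30 embryos, with little carryover, into 5 mL of E3 plus 5 μL of stock. Add 5 μL of water to the control dish instead.
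5. Grow them in the dark at 28°C to 85% epiboly, judged by morphology.
6. Reserve a few from each dish. Fix the rest in 4% paraformaldehyde overnight at 4°C, wash, and store in methanol.

Look for moderate dorsalization, with strong aldh1a2 staining reaching towards the ventral midline. The reserved treated embryos should be elongated at early somite stages and have defective tails at one day. Check this before spending your probe.

The advice about chorions comes from one group's unquantified experience, and poor penetration is only the presumed cause. To see whether it explains your first attempt, leave part of the new clutch intact and give it drug or water too. Consider a higher dose only if the dechorionated embryos also respond weakly.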